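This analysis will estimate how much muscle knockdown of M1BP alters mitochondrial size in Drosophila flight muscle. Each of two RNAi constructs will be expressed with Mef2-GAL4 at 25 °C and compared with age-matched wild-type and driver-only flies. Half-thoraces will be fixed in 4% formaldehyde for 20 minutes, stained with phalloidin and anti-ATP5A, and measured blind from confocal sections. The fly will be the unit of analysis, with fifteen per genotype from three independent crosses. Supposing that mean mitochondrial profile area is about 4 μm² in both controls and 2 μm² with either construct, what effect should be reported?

The comparison is between 4 μm² in controls and 2 μm² after knockdown, so the question is whether anything other than muscle M1BP loss could plausibly produce a twofold difference. Agreement between wild-type and driver-only flies argues against an effect of GAL4 itself, and agreement between two constructs makes an off-target or insertion effect unlikely.

One concern is that Mef2-GAL4 is not perfectly restricted to muscle. Expression in some neurons, or possibly the fat body, could influence flight muscle through activity or metabolism. To change the interpretation, however, that secondary expression would have to cause much of the halving while strong, sustained knockdown within the measured fibres did little. M1BP is a transcription factor acting in the cells that express it, and muscle is the driver's principal target, so a direct effect is much more likely. A second muscle driver could strengthen a formal claim of cell autonomy, but is not needed for this estimate.

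A second concern is measurement. Fixation and section orientation affect apparent area, and a profile is only a slice through an organelle. Halving the area would require about a 30% reduction in both linear dimensions, confined to the knockdown samples. That is implausible as an artefact of identical, routine fixation of opened thoraces with comparable section planes. Profiles of 2 to 4 μm² are also well above the confocal resolution limit, and phalloidin provides a check on fibre orientation.

The result to report is that Mef2-GAL4-driven M1BP knockdown reduces mean mitochondrial profile area in flight muscle by about 2 μm², or 50%, with either construct. Each construct should be given its own confidence interval against the driver-only control, calculated from the per-fly means with cross accounted for. The figure describes profile area and should not be converted into mitochondrial volume or total mass.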